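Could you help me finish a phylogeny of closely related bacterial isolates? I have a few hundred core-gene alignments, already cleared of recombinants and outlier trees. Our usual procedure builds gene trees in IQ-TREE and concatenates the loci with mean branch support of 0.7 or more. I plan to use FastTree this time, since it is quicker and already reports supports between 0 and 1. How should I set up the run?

Support values come from each program's own likelihood calculations, and FastTree's SH-like values come out much higher than IQ-TREE's SH-aLRT values. Among close relatives, a threshold that rejects about half the loci under IQ-TREE may reject hardly any under FastTree.

I would therefore stay with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, one locus per core. Average all internal supports, counting zeros, divide by 100, and apply your 0.7. If FastTree is essential, score a sample both ways and reset its threshold to match IQ-TREE's choices, since the gap may vary between datasets.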